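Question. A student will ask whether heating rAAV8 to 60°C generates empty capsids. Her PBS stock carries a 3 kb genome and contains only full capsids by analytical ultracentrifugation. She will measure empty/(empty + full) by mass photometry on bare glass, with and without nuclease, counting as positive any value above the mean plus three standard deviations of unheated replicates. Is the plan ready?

Model answer. Resolution is adequate, because this genome adds nearly 1 MDa to the capsid. The subtler issue is that a proportion can rise when one population is selectively lost, without anything being converted. Heating can remove full rAAV8 faster than pre-existing empties, which then mimics genome ejection.

That explanation requires empties in the starting material. Here an independent method finds none, so there is no such population to enrich. Noise does reach the empty window, but her unheated replicates are a verified full-only control and supply the appropriate threshold. Her digestion will also expose capsids whose ejected DNA remains tethered. The broad counts below 2 MDa, which probably reflect transient contacts with the glass, never enter her ratio.

The plan is ready. She should run it as written, without an internal standard, and read a clear rise above her threshold as evidence that heating generates empties.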